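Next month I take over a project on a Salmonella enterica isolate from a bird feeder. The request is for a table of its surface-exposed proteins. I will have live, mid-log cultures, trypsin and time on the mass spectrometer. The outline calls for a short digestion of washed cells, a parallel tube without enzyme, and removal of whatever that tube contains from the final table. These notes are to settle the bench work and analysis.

The weak point is the final removal, which presumes that secretion adds the same proteins to both tubes. In live Salmonella enterica, secreted FlgM turns up with trypsin and goes undetected without it, even when the control is digested overnight. Sip proteins do this in some strains too. I could therefore end up listing secreted proteins as exposed with no real evidence of location. Because strains differ, I need to see what mine does.

I will use these serviceable settings, without assuming they are the best possible.

1. I will split a single washed culture into two portions, each in 1 mL phosphate-buffered saline (PBS). One gets 2 µg trypsin, and both spend 15 minutes at 37°C.
2. I will centrifuge them and put the supernatants through 0.2 µm filters.
3. To 0.5 mL of each, I will add 0.5 mL PBS and 2 µg fresh trypsin for 20 hours at 37°C. In Salmonella this second digestion usually raises peptide identifications, by up to about twofold.
4. I will take out the trypsin on a 10 kDa spin filter and submit the peptides for mass spectrometry.
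5. I will sort hits by annotation into surface-anchored, secreted and cytoplasmic, looking at ribosomal proteins and elongation factor Tu for lysis.

Then comes the part that matters most, which is reading FlgM, the Sip proteins and other known secreted proteins across both tubes. If they look alike, I can subtract them in the ordinary way. If neither tube has them, I have learned nothing about the control until I confirm that this isolate secretes them. If only the trypsin tube has them, I know the isolate makes them, but I cannot rely on subtraction to locate them.

In that case they get their own column, headed "protease-dependent recovery". I will request antibodies for staining intact cells, and mark a candidate as confirmed on the surface only when that separate evidence agrees.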